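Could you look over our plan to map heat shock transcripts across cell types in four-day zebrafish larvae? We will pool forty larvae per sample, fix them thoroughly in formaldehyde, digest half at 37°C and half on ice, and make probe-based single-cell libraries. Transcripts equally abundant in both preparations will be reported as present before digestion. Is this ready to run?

Taking tissue apart before measuring stress raises a question, because cells can react to the preparation itself. In culture, for instance, merely detaching cells with trypsin takes a sensor for the signalling protein TC10 from nearly full activity to baseline.

Live larval cells transcribe heat shock genes even during digestion on ice, so two digests can agree on an artefact. Exposing it takes 4-thiouridine labelling of new RNA, with an intact labelled control.

That response needs living cells, however, and yours will be fixed before they meet any enzyme. They cannot transcribe at either temperature, so the heat shock RNA you detect must predate digestion. Run the experiment as written, without labelling, and report the shared transcripts as you propose.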